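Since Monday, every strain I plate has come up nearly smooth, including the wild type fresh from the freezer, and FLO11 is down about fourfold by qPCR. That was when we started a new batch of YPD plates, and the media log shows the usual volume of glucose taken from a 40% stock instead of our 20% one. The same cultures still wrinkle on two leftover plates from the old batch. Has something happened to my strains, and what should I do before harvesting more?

Your strains are almost certainly fine. The same volume of a 40% stock doubled the glucose, presumably from 2% to 4%, and high glucose represses FLO11 and wrinkling. The same cultures wrinkling on old plates points firmly to the medium.

1. Pull the new batch, and check whether any other media were made with that bottle.
2. Pour fresh YPD at 2% glucose, using 50 mL of 40% stock or 100 mL of 20% per final liter. Keep the other ingredients, plate volume and drying time as usual.
3. Plate wild type on the corrected and suspect batches side by side, adding an old plate if you have an unused one. You can start your experimental strains on corrected plates at the same time.
4. Resume harvesting once the wild type wrinkles on its normal schedule. Before an expensive run, confirm by qPCR that FLO11 has recovered.
5. Flag everything harvested from Monday's batch and repeat it, because glucose affects far more than FLO11 and you can't normalize that away.

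If corrected plates still give smooth colonies, check plate wetness and whether the agar, peptone or yeast extract lot also changed. There is no need to rederive any strains, but do label the 40% bottle with its volume per liter.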